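A hasty reader might reject a carbon monoxide-releasing drug because the gas does not measurably rise in a mouse's target organ. Yet the drug can still work. The assay includes a large, variable natural pool, which probably hides a small, brief addition.

Similarly, neurons driven by alternating current can fire at two opposite points in each cycle. A standard timing score sets these peaks against each other, and tightly driven cells appear unresponsive. In both cases, combining components can erase something real.

Exercise

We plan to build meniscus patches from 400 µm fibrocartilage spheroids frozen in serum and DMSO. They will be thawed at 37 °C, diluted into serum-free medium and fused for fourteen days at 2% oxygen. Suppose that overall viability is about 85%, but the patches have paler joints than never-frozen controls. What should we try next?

Solution

The viability figure treats each spheroid as uniform, and any such total understates an effect restricted to a minority. Living core cells resemble the natural gas pool. Unlike the opposed firing peaks, they dilute the signal without cancelling it, so we need to separate cells by position. A dead shell 10 µm deep would leave 86% alive. We could wrongly clear the thaw and spend months adjusting growth factors.

In cartilage microtissues, direct transfer to serum-free medium can kill the surface, presumably through an abrupt loss of protein osmotic pressure, leaving persistent seams short of glycosaminoglycan. For meniscus this is a suspicion to test. Wash one 1 mL vial in 10 mL of warm, DMSO-free medium with 90% serum, then give five minutes each in 50% and 10% before going serum-free. Compare it with directly diluted and never-frozen spheroids. If the suspicion holds, confocal live/dead imaging should show fewer dead surface cells, and Alcian blue should later show better-stained joints.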